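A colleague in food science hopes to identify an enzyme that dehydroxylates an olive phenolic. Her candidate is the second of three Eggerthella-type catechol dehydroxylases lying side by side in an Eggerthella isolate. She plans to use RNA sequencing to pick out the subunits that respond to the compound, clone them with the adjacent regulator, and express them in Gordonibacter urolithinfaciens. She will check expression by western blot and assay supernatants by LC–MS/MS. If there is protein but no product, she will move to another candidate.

The assay is suitable, but the insert should change before she orders primers. The dopamine and catechin dehydroxylases of Eggerthella lenta are inactive in this host when supplied as subunits and regulators alone. Each works once its own accessory genes are added. The same need has not been established for other Eggerthella-type enzymes, but several are active when transferred with their accessory sets, so that should be her default. As written, her plan could eliminate the very enzyme she is seeking.

I recommend these steps.

1. Map the whole locus, reading past all three dehydroxylases to both ends of the array. In the catechin case, the shared accessory genes lie at the end of such an array.

2. Use the RNA data to choose the enzyme, but not to set the limits of the insert. The catechin accessory genes are constitutively expressed, and an induction filter would discard them.

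3. Retain accessory genes with unpromising names. The dopamine enzyme cannot work in this host without a hypothetical gene and a helicase-domain gene.

4. Assemble the candidate's subunits, its regulator and this cluster's complete accessory set in the first construct. She should not borrow a set from another locus, as the catechin set fails to support the dopamine enzyme.

5. Verify the plasmid and transfer it into G. urolithinfaciens. Incubate that strain, the donor and an empty-vector strain with the olive compound under the same anaerobic conditions.

6. Base the verdict on the dehydroxylated product. The donor shows that the assay can detect conversion, and the empty vector reveals anything the host does unaided. A western band cannot show that the construct is complete, since the dopamine enzyme is still produced when most of its required accessory genes are removed one at a time.

She should skip the short construct and spend her first round of cloning on the full one.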